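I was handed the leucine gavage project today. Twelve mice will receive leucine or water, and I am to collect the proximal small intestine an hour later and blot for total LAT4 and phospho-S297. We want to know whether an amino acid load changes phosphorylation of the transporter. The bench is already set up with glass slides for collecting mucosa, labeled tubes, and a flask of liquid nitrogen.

My instinct is to scrape and freeze to protect the phosphate, but that could leave me no intact LAT4 to measure. The slide probably crushes cells into mucus and digestive enzymes. I need clean, unbroken villi before lysis, even though getting them takes longer.

I will keep everything ice-cold, with protease and phosphatase inhibitors, in PBS lacking calcium and magnesium. After opening each segment and wiping away mucus, I will give 1–2 cm pieces three vigorous 10-second washes in 20 mL. They then rotate for 30 minutes in 2 mM EDTA, which I discard. Five gentle inversions in fresh PBS, followed by 15 hard ones in another change, should free the villi. I will inspect both fractions, pellet at roughly 400 × g for five minutes, and rinse. Only then do I sonicate, clear at 2,000 × g for 15 minutes, and collect membranes at 100,000 × g for an hour.

How much phosphorylation drifts meanwhile is unknown, so both groups get identical timing. A practice mouse comes first, to confirm a full-length band.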